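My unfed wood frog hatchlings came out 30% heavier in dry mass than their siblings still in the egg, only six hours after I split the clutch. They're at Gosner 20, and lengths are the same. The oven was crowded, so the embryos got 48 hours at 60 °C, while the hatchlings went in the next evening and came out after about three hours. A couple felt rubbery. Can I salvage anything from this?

Yes, you can probably salvage the comparison, because the hatchlings are almost certainly still damp. Unfed animals can't add 30% dry mass in six hours, and a properly dried hatchling is brittle.

Put both groups back at 60 °C for 48 hours in open, labeled pans. Cool them in a desiccator for about 30 minutes and weigh a few at a time, since they pick up moisture quickly. Repeat every 12 to 24 hours until successive weights agree within about 1% or your balance's repeatability. The hatchlings should drop to about the embryos' mass, while the embryos barely change. If a gap remains, check the pan tares, look for adhering debris, and consider whether any yolk was lost when you removed the embryos from their jelly.

The remaining concern is how the hatchlings spent the wait for the oven. If they were frozen, they're fine. If they were alive, they are about a day older and may be slightly lighter. If they sat dead and damp at room temperature, before or after that short drying, decay may have cost some mass, so flag those values and exclude any moldy specimens.

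Next time, freeze both groups at sampling and dry them together when there's room. Expect any real difference after six hours to be too small to detect.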